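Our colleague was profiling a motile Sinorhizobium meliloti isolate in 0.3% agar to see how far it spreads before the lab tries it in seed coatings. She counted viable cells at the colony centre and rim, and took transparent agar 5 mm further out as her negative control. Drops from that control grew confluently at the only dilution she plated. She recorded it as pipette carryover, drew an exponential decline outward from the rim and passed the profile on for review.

The discarded control may be a real measurement. Motile cells can be abundant beyond a visible rim, because cloudy agar masks them and some may travel ahead without growing dense. Around Bradyrhizobium diazoefficiens, clear agar 4 mm out can hold roughly 10⁷ CFU/ml and gaps between colonies 10⁸. A steep tail drawn from an assumed visibility threshold can miss the outer count 100-fold. Those numbers cannot be assigned to her species or agar, so she needs her own transect.

She should use an uninoculated plate as the control and sample several distances, moving inward with fresh tips. Each 100 µl of agar goes into 900 µl of sterile diluent and gets 30 seconds of vortexing, 10 minutes of shaking and another vortex. She should plate three 20 µl drops per total dilution, from 10⁻² to 10⁻⁶, or to 10⁻⁸ where turbid. Colonies ÷ (0.02 ml × total dilution) gives CFU/ml, with the first tenfold step included.

The transect should extend until counts become undetectable. Before blaming carryover, she should examine the transparent agar by microscopy using a fluorescently tagged derivative.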